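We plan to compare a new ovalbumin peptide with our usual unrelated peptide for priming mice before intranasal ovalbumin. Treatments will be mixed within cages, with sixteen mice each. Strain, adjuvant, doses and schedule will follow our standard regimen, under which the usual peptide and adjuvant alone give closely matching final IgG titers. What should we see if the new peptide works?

Cage effects would be the common objection, but mixing treatments within cages answers it.

Your baseline comes from animals that receive a peptide themselves, and a baseline that sinks can pass for a gain in the other group. An unrelated peptide can lower the response to a later protein about threefold, which would make an ineffective candidate look good. That requires the control to fall below adjuvant alone by the end of immunization. Yours matches adjuvant alone at that very point, under the same complete regimen, which is the assurance that a homology search or early bleed couldn't give.

If the new peptide works, expect higher final titers than in your control group, and read them as enhancement. With a log10 standard deviation near 0.3, sixteen per group gives about 80% power for a doubling. Go ahead with both groups as planned, and report the fold difference with its confidence interval.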